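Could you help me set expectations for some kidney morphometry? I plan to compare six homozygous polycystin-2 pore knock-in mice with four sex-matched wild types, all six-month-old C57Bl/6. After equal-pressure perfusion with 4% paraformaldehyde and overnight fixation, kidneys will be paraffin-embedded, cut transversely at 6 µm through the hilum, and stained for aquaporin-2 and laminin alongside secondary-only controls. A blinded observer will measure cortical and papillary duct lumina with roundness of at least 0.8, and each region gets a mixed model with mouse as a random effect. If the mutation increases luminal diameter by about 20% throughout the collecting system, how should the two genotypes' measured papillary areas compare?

Aquaporin-2 identifies collecting ducts, laminin outlines them, and your roundness cutoff keeps profiles cut nearly straight across. Each measured lumen is therefore approximately a circle, whose area scales with the square of its diameter. Paraffin shrinkage reduces absolute sizes, but shared shrinkage cancels in the ratio.

Ducts also widen as they merge toward the papillary tip, so sampling depth deserves a thought. To distort the comparison, one genotype would have to be sampled consistently nearer the tip. You cut both at the same landmark and measure blind, and modest dilation is unlikely to reposition the papilla. Differences in depth should mainly add scatter among profiles and mice, which your mixed model accommodates.

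Expect mutant papillary luminal areas to average about 1.2² = 1.44 times those of wild types, or roughly 44% larger. For illustration, 200 µm² would become about 290 µm². With six and four mice, your estimate will scatter around that ratio, and the cortex should show a similar proportional increase.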